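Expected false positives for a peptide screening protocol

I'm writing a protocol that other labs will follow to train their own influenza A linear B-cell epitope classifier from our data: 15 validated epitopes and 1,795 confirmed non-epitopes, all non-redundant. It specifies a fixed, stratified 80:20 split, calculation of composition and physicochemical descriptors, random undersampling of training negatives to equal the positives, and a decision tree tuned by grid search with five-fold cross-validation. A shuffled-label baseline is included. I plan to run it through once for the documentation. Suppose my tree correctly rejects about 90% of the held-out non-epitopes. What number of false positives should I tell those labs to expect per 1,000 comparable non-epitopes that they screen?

Undersampling shrinks the negative class to the size of the positive one. Your split leaves 12 epitopes and 1,436 non-epitopes for training, so each tree learns from just 12 epitopes and 12 randomly drawn negatives, under 1% of those available. Each cross-validation fold then scores only four or five peptides.

Does it matter which negatives are drawn? With hundreds retained, it might not. With 12, and many descriptors to choose from, some descriptor will often separate the classes well by chance. Another draw can change the first split, its threshold and the tuned settings, and so reclassify a large share of peptides. The draws would agree only if some feature separated epitopes very cleanly, which one run cannot establish and which is unlikely for composition descriptors.

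Your 90% corresponds to about 100 false positives per 1,000 for your particular tree. With 359 held-out negatives, the 95% interval is roughly 70 to 135. That interval leaves out the variation from retraining, however, and other labs will be training their own trees. They could plausibly get several hundred false positives per 1,000. Neither the fixed split nor the shuffled-label baseline measures this variation.

You therefore cannot give them a dependable number from one run. Repeat the undersampling, tuning and fitting a few hundred times, score each tree on the held-out negatives, and report the median false positives per 1,000 with the range covering 95% of runs. Report sensitivity alongside it, noting that it rests on only three held-out epitopes. Each lab should also measure its own tree's rate on those negatives.

If you want everyone to expect about 100 per 1,000, distribute your fitted tree, or fix the exact training peptides, seeds and software so that they rebuild it.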